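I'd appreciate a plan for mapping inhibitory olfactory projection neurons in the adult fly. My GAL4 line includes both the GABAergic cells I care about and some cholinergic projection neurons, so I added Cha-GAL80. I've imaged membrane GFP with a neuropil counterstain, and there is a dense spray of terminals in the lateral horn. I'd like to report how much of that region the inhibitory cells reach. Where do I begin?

Images like yours arise wherever GAL4 activity escapes the available GAL80. That balance varies among cell types, so an entire cholinergic group could still contribute terminals and enlarge your map.

Treat all of the parent line's types as present until you have seen otherwise. Add anti-ChAT and anti-GABA staining, and identify the green somata in every brain. If cholinergic cells remain, follow their known arbors first, typically through the calyx into the lateral horn. Count the remaining branches as provisionally inhibitory, leave intermingled terminals unassigned, and verify the territory with a separate, cleaner driver.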